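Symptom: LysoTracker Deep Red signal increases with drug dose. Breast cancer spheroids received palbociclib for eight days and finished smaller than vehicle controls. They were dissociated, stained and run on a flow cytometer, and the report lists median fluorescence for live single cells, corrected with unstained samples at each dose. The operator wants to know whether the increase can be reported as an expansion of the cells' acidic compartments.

Response: Yes, the usual interpretation applies. Deep Red acts as a viability readout when fluorescence is summed over an intact spheroid, where having less living tissue pulls the total down. This report gives medians for live single cells, so the amount of tissue does not enter the number. Divide each corrected median by the vehicle median and report the fold increase in acidic compartment staining per cell. The rise is compatible with senescence, although that label also requires the customary evidence, such as arrest that persists after washout.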